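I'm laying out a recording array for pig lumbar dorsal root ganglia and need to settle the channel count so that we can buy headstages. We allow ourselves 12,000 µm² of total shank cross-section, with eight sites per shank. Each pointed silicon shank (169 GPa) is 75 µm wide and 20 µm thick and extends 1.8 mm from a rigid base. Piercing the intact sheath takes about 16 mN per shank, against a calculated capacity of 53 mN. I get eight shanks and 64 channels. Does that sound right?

Plan provisionally for nearer 32 channels, because the shanks need to be thicker.

Your 53 mN is the buckling load for a tip held in place by tissue, with length factor K = 0.7. A ganglion offers no such guarantee. The point can skid over the curved sheath, or the whole ganglion can shift after it catches. Design for a laterally free tip, K = 2. Your capacity then becomes 6.4 mN, well below the puncture force, despite the apparent threefold margin.

First, check that the 16 mN came from shanks too stiff to buckle. Otherwise it reflects only the easiest penetrations and needs remeasuring.

Second, require π²EI/(2L)² to exceed that force F, where E is the modulus, L the free length, and I = wt³/12 for width w and thickness t. Rearranging gives t = [12F(2L)²/(π²Ew)]^(1/3), or about 27 µm.

Third, obtain F at the new thickness and iterate. Should it settle at 21 mN, you would need about 30 µm. Only then add your margin. A twofold load allowance plus some fabrication tolerance would take you to roughly 40 µm.

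Fourth, recount. At 75 by 40 µm, each shank uses 3,000 µm², which permits four shanks and 32 channels. To recover channels, consider shorter shanks, a stiffer material or a ribbed T-section, always evaluated at K = 2.

Finally, test prototypes before buying. This approach has only modest support from excised ganglia, and neither breathing motion nor designs right at the limit have been tested. Insert repeatedly into fresh ganglia at your working angle while recording force and video. Avoid relying on flat, anchored gel, which can hide skidding and rolling. An abrupt force drop marks entry, and bowing without it marks buckling. Compare any failure loads with the K = 0.7, 1 and 2 predictions to see how much restraint the tissue really provides.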